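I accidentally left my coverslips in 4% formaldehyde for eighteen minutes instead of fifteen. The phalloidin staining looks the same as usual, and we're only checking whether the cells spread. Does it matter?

No, eighteen minutes is fine. It falls within the usual 10 to 20 minutes for 4% formaldehyde at room temperature, and phalloidin staining tolerates that range well. Three extra minutes won't change how spread the cells look, so you can compare these with your other coverslips. Note the actual time and image as planned.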